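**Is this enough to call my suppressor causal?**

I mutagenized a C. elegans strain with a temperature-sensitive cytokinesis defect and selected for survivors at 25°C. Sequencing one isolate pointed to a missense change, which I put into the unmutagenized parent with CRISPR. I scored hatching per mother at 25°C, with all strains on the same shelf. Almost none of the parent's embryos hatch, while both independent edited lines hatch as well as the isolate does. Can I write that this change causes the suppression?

**Best answer**

Yes, you can. You introduced the change into a background that was never mutagenized, and it reproduced the phenotype you selected.

This test needs more care when the edited lines fall well short of the isolate. A screen selects a whole genome, so an isolate may owe its survival to a moderate suppressor together with helper variants. On its own, that suppressor can look almost inactive at the screening temperature. You would then repeat the assay in half-degree steps downward, to where the parent begins to survive, and revert the candidate in the isolate.

Your edited lines already hatch as well as the isolate at 25°C. There is no missing rescue for helpers to explain, and a temperature series is unnecessary for establishing causality. Agreement between independent lines also makes an accidental editing change an unlikely explanation.

Report hatched embryos divided by embryos laid for each mother, showing the parent, isolate and both lines together. State that the change is sufficient for suppression at 25°C, and score cytokinesis directly if you can.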